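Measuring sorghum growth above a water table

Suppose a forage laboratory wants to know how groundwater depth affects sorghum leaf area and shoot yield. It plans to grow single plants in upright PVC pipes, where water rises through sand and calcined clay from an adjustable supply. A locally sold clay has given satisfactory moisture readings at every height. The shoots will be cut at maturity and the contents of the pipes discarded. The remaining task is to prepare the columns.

Each rooting pipe should receive a polyethylene sleeve, even though its roots will be thrown away. Slide the tubing in, keep its lower end open against the mesh covering the wicking bed, and tap in a mix of 60% granitic sand and 40% calcined clay by volume. Treat border pipes identically so that their plants shade neighbors normally.

Pouring the mix straight into the pipe saves labor but risks the whole comparison. Soybean grown this way can develop small shoots and shallow roots despite ample water, and such plants are a poor reference for judging drought. The mechanism is unresolved, and sorghum may behave differently. Keep the sleeves unless replicated sleeved and bare pipes give comparable shoot mass and rooting depth.

The clay needs its own test. Products that conduct water well can differ sharply in how plants fare, with some causing necrotic spotting and early death. Grow sorghum to maturity in the intended mix, using sleeved pipes, and accept the product only if the plants stay healthy.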